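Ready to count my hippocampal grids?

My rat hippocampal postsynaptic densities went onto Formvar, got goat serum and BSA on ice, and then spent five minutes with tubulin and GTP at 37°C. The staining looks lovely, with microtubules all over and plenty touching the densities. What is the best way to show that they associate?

Best answer: Make fresh grids first. Ice-blocked Formvar can itself grab microtubules at 37°C, so those touches may be accidental. Before adding tubulin, reblock with 10% goat serum plus 1:100 protease inhibitors for 15 minutes at 37°C, then rinse. Merely prewarming in buffer won't coat any sites that open up.

The evidence is mostly qualitative, so confirm that sample-free grids come out nearly bare with both blocks, alongside cold-blocked and unblocked ones. Then ask whether densities are touched more often than similarly sized latex beads given the same treatment.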